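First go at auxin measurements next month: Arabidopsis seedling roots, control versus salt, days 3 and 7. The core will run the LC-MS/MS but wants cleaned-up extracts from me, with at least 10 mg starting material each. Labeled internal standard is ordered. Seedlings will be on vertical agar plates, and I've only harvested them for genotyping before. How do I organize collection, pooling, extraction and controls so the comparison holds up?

Collect five replicates per treatment and day (20 samples), each pooling about 20 mg of roots from separate plates. Weigh a trial harvest first, since salt-stunted roots may need 100 or more seedlings.

Transfer five-day-old seedlings to control or 100 mM NaCl plates. Harvest at the same hour, alternating treatments. Cut consistently below the hypocotyl, blot, weigh and freeze in liquid nitrogen within two minutes. Growing on nylon mesh speeds this up.

Grind frozen, add 1 mL cold 80% methanol containing labeled standard (roughly 0.5 ng), extract for an hour in the dark at 4°C, and spin. Evaporate the methanol, acidify, clean up on reversed-phase cartridges and dry.

Randomize extraction order and include blanks and a pooled QC. Have the core check one practice extract before the real harvest.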